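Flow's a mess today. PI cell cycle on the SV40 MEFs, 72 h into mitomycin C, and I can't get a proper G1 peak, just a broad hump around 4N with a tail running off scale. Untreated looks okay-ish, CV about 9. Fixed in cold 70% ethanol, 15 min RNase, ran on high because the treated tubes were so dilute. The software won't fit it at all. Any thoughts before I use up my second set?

The missing G1 peak is most likely real. Large T disables Rb, so these cells arrest poorly in G1 after mitomycin C, even though prolonged damage may still activate some p53. They pile up in late S and G2, and by 72 h some have skipped or failed mitosis and replicated again, giving 8N and beyond. The software fails because it expects a normal 2N to 4N cycle.

Doublets may add to the tail, and the high flow rate and short RNase step probably explain much of that CV of 9. For the second set, I'd do this:

- Spin out of ethanol at about 800 g for 5 minutes, wash, and resuspend in 200 to 300 µl so you can run on low. Match cell concentrations across tubes as far as possible.
- Stain with 50 µg/ml PI and 100 µg/ml RNase A for 30 minutes at 37°C, then filter through 70 µm mesh, since finer mesh can lose giant cells.
- Lower the PI voltage until untreated G1 sits at about a tenth of the linear scale, leaving room for 16N, or acquire on log too.
- Open up the scatter gate and use PI area against width to exclude doublets, taking care to keep large single cells. Aim for 10,000 singlets.
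- Skip the model and report gated fractions for sub-G1, 2N, S, 4N and above 4N.

Before touching that set, put a drop of today's treated sample under a fluorescence microscope. Huge or multiple nuclei in single cells confirm the biology, while clumps point to fixation. Rerun any leftovers on low too. If the untreated CV drops to around 5 or 6 and the hump stays, go ahead. Mixing a little untreated sample into a treated aliquot will confirm where 2N sits.

If you need a cleaner G2 arrest, repeat at 24 h or a lower dose, with an EdU pulse to show which cells are still replicating.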